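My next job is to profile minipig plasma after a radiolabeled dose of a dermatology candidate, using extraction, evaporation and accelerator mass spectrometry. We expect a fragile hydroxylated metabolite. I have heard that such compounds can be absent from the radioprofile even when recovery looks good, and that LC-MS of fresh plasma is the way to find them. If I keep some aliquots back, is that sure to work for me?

No, but it is the best opening move. An unstable hydroxylated metabolite can show up in fresh plasma while missing from a radioprofile with about 90% label recovery, most likely through loss in the long workup. Whether mine behaves that way needs checking.

I'll divide plasma spiked with the metabolite between one cold precipitation, without evaporation, and our whole procedure, then compare replicate metabolite-to-parent ratios on one LC-MS. A lower ratio after the whole procedure demonstrates loss. If the quick preparation preserves it, I'll use that on freshly thawed aliquots before declaring anything absent.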